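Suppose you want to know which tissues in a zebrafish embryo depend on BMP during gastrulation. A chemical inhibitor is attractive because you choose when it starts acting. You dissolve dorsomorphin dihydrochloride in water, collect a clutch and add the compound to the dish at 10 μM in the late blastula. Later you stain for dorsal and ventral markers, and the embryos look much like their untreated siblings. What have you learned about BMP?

You have learned very little so far, because those embryos were still inside their chorions. We tend to assume that any small molecule slips through that envelope. Yet this treatment, which moderately dorsalizes bare embryos, is reported to lose much of its effect in intact ones. Your negative result may be false.

So remove the chorion before you add the drug. Digest it with 0.5 mg/mL pronase at about three hours, stop as the first envelopes collapse, and wash three times. Do the same to the controls. Keep the embryos under liquid and on agarose, since they tear easily, and begin the 10 μM exposure between sphere and dome. Resist reaching for a higher dose first, because that invites off-target effects.

How firm is this advice? It comes from a single laboratory, without numbers, and nobody there tested whether the chorion really excludes the drug. It does not establish a problem for the free base in DMSO or for other inhibitors. You can check your own formulation by dividing a clutch into intact and bare embryos and giving each drug or vehicle.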